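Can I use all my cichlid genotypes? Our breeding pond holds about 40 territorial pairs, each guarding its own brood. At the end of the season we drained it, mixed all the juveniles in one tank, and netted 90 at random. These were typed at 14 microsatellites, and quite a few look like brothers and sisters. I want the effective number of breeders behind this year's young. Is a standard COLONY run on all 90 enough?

**Best answer:** Yes, run all 90.

Extra care is needed when territorial families are sampled densely where they live, with offspring still beside their parents, as in wolf packs. Relatives then enter the sample in clumps, and you thin them within about one home range. That distance needs checking against demography, because too wide a cutoff can lower the estimate substantially.

Your juveniles were mixed and then drawn at random. Catching one fish did not make you more likely to catch its sibling, so there is no spatial clumping to correct. The siblings you see reflect how much each pair contributed, which is exactly the information COLONY needs. Removing them would bias the answer.

Check genotype quality, enter your error rates, and use the full-likelihood method. Choose monogamy only if pairs stayed faithful throughout the season, and otherwise allow polygamy. Your sample is of the same order as the likely answer, so its size is reasonable. Report the estimate and its confidence interval as the effective number of breeders for this season.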